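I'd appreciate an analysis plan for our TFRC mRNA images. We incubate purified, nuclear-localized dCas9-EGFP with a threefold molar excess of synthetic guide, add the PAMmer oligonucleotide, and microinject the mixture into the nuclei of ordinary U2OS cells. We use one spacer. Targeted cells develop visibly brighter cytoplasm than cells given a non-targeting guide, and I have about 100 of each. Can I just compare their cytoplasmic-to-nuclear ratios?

Yes, the standard comparison suits your experiment. Labeling can fail when cells make plenty of dCas9 from a CMV promoter but too little guide from a single U6 cassette. Unloaded protein then collects in nucleoli, and the remedy is more cassettes and less dCas9. You load the protein with excess guide before it enters the cell, so that imbalance does not arise and you have nothing to reclone.

1. Outline the nucleus and cytoplasm using the same rules in both groups. Exclude saturated images and cells damaged by injection.
2. Measure background in a cell-free area and subtract it from each compartment's mean intensity. Divide the corrected cytoplasmic value by the corrected nuclear value.
3. Compare the groups at matched doses and times after injection, treating independent injection sessions as your replicates.
4. Check that the signal colocalizes with TFRC smFISH, since leaving the nucleus does not establish what the protein bound.
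5. Verify that TFRC RNA and protein levels are unaffected.

A reproducibly higher ratio, together with those checks, supports labeling of the transcript.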